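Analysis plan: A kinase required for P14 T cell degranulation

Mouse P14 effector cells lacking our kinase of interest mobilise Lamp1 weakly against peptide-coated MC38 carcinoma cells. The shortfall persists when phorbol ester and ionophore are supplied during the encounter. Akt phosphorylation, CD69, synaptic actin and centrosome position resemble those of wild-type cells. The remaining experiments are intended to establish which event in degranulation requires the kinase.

Conventionally, failed pharmacological rescue would place the kinase at granule delivery or fusion. That inference skips integrin-dependent contact, which the drugs cannot supply and which can fail while all our other readouts stay normal.

Our primary endpoint will be the target-dependent response, defined as 90-minute Lamp1 with drugs and MC38 cells minus Lamp1 with drugs only. We will use PMA at 10 ng/mL and A23187 at 1 µM, alongside resting and target-only samples. An isolated fall in this endpoint will suggest defective contact. Lower drugs-only Lamp1 will suggest defective secretion, provided the wild-type response is readily detectable.

Conjugates will be scored by flow against total T cells. We will also compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1. A missing ICAM-1 boost will prompt separate adhesion and DNA tension probe measurements, although a distinct role for force is less firmly established.

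Since results elsewhere are mixed, we will verify target ICAM-1 expression and sensitivity to LFA-1 blockade. Insensitivity will not exclude other integrins. Until contact is shown to be intact, our report will list adhesion, delivery and fusion as open possibilities.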